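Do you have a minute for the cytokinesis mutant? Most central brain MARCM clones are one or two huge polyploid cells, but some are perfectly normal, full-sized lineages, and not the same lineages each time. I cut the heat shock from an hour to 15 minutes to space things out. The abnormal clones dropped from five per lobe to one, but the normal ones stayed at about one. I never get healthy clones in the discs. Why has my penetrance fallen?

Your penetrance probably hasn't changed. The abnormal clones fell fivefold with the shorter shock while the normal ones stayed put, so the normal ones look like a background that doesn't depend on the shock. That alone takes you from about 83% abnormal to 50%.

My bet is that they have silenced GAL80 and are still heterozygous. Central brain neuroblasts can switch off an intact tub-GAL80 and pass that state to their progeny, while disc cells rarely do, which would fit the random lineages and the lack of healthy disc clones. Leaky hs-FLP is the other candidate, but it should make true mutant clones, and inherited protein is unlikely to support a full lineage when your induced clones fail within a division or two.

Dissect about ten unshocked brains from the same cross, plus ten from shocked larvae lacking hs-FLP. Normal clones in both point to silencing, so try a different tub-GAL80 insertion and keep to one GAL4 copy. If they need FLP, use a tighter hs-FLP, keep the cross at 18°C outside the shock, and check the stocks for a stray FRT. If you have an antibody, staining for your protein will show whether they still express it. Otherwise, use a GAL4-independent marker distal to the FRT on the GAL80 arm, which true clones lose. Exclude clones by genotype, never just for looking normal.

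Meanwhile, go back up to 30 to 45 minutes so real clones dominate, and report abnormal clones per lobe alongside the unshocked rate. Be particularly careful with rescue experiments, where these background clones would look like successes.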